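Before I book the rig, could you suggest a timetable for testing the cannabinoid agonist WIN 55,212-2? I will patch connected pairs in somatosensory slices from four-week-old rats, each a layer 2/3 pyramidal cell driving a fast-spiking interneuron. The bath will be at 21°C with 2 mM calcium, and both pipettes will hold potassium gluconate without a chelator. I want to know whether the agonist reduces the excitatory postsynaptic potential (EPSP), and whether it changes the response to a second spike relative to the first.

Most people would take a short baseline soon after break-in and then add the agonist, and that is the right plan for your pairs.

An early baseline does mislead at a neighbouring connection. In rat somatosensory slices under your conditions, patched layer 5A pyramidal cells release progressively more transmitter onto fast-spiking interneurons, so untreated EPSPs nearly double over 20–30 minutes. Drug tests there must wait for the plateau. Your pyramidal cells are in layer 2/3, where connections onto fast-spiking cells generally hold steady in the same solutions and at the same temperature.

1. Obtain both whole-cell recordings, confirm the interneuron's firing pattern, and verify that a pyramidal spike produces a short-latency EPSP.
2. Evoke two spikes 100 ms apart every 10 seconds, and keep that rhythm throughout.
3. Collect 60 baseline sweeps straight away, which takes ten minutes. Include the same concentration of solvent that the drug solution will contain.
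4. Switch to the agonist and keep stimulating while it equilibrates. This lipophilic compound enters slices slowly, so allow a generous wash-in and use the same duration for every pair.
5. Collect another 60 sweeps in the drug. Monitor access resistance as usual, and discard recordings in which it changes by more than 15%.
6. Average the first EPSP in each period, including sweeps in which transmission fails. Percentage inhibition is 100 × (1 − drug mean/baseline mean).
7. For each period, divide the mean second EPSP by the mean first EPSP. A rise in this paired-pulse ratio, together with a smaller first response, would support reduced transmitter release.
8. Use a fresh slice for each application, and treat each pair as one observation.

Book the rig for that schedule, and begin each baseline as soon as you have a connection.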